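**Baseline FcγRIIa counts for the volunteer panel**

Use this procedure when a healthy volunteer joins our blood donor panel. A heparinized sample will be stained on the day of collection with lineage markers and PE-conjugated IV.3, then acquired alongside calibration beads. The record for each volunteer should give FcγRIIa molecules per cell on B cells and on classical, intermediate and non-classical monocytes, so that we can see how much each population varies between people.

1. **Put the cells on ice and add Human TruStain FcX.** This Fc block preserves specific detection of Fcγ receptors.

2. **Add unlabeled 2B6 N297Q at 10 µg/mL for about 15 minutes.** This is the essential addition. At counting concentrations, IV.3 binds FcγRIIb on B cells, which would enter the record as FcγRIIa. The aglycosylated anti-FcγRIIb antibody efficiently prevents that staining without changing the signal on FcγRIIa-rich monocytes. Non-classical monocytes also get the block because some people have substantial FcγRIIb on them, although the size of any overcount there has not been established.

3. **Without washing, add saturating IV.3 for about 20 minutes.** Never reduce it to make the B cells look cleaner, as FcγRIIa will then be undercounted. Both incubation times and the lack of a wash are initial settings that you may refine.

4. **On your first run and with each new IV.3 lot, prepare three Fc-blocked conditions in duplicate.** Use IV.3 alone, 2B6 followed by IV.3, and a fluorescence-minus-one (FMO) control. Experience with this effect varies between laboratories, so we verify it on our own cells. The FMO alone is insufficient because it lacks the antibody responsible for the unwanted signal.

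5. **Inspect B cells and classical monocytes first.** Blocked B cells should approach the FMO. If they stay higher, titrate 2B6 and search for other sources of background. Classical monocytes should barely move. If they drop substantially, confirm the blocker's dose and specificity.

6. **Inspect the remaining subsets.** A decrease larger than the spread between duplicates means that the block is useful there. It does not reveal which part of IV.3 does the binding.

7. **Leave unlabeled 2B6 out of any tube that measures FcγRIIb.** It would hide the receptor being measured.

8. **Enter the blocked, FMO-subtracted counts in the record.** Resting classical monocytes alone could do without 2B6, since their FcγRIIa far exceeds their FcγRIIb. Our tubes contain all four populations, so block for every volunteer.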